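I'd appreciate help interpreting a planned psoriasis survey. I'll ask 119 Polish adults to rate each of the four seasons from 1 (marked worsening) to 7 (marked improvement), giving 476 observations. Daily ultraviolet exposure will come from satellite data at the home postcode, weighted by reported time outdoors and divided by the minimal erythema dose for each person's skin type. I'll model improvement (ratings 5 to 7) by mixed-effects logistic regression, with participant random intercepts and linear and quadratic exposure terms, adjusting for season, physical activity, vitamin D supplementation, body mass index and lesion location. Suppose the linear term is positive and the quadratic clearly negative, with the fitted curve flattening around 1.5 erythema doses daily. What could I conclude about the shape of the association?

The exposure scale compares ambient ultraviolet on a horizontal surface with an erythema threshold for untanned skin. Plaques receive only part of that ambient dose, depending on clothing, shade and posture, and tanning raises the threshold. A constant error would merely rescale the axis, leaving the curvature intact. These errors need not cancel, however, because people outdoors longest may tan and cover up most. The delivered dose could easily differ severalfold from the index, so 1.5 cannot be read as a skin dose. Some flattening could arise this way too, although explaining all of it would require extra hours outdoors to add almost no effective dose.

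Low and high exposures also come from different seasons, with winter near zero and the largest values in summer. A simple winter step could imitate saturation, but the season terms absorb that step. The random intercepts allow for generally optimistic or pessimistic raters. Neither is therefore a likely source of the curvature, although differing slopes between seasons could contribute.

The quadratic itself limits the interpretation. A parabola that flattens at 1.5 must fall beyond it, whether the true relationship plateaus, declines or keeps rising slowly. Its turning point depends on the whole exposure distribution, including the sparse upper tail. The curvature is on the log-odds scale, so it is more than the ordinary flattening of a probability approaching one.

The supported conclusion is a concave association: the adjusted odds of reported improvement rise with estimated exposure at low values, with diminishing gains and little further increase around 1.5 index units. This does not establish an optimal dose, biological saturation or harm at higher exposure. A spline or exposure categories, retaining season adjustment and showing confidence intervals, would indicate whether the data can distinguish a plateau from a decline.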